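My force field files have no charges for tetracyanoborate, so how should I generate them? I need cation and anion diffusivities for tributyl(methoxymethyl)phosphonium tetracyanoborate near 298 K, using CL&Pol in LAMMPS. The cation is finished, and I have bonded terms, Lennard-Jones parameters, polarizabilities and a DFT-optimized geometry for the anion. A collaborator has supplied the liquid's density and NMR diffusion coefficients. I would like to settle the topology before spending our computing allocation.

Most people would run CHELPG, try the charges in a cheap nonpolarizable box, and add Drudes if that looked fine. For this anion, that test can pass while the final model fails. With polarization on, CHELPG charges can drive the anions into aggregates and cut both diffusivities to roughly a quarter to a seventh of what they should be.

Use atomic dipole moment corrected Hirshfeld (ADCH) charges. They come from partitioning the density, which avoids fitting buried atoms to an exterior potential. That fit is the suspected weakness, although the mechanism isn't settled.

1. Export a wavefunction at your optimized geometry and request ADCH population analysis in Multiwfn. Copy the corrected charges, since the plain Hirshfeld values omit the atomic dipole correction.
2. Give all carbons their mean charge and all nitrogens theirs. Fix rounding so that q_B + 4q_C + 4q_N = −1, and apply no charge scaling.
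3. Build the nonpolarizable topology with these numbers, then polarize it. Check that core and Drude add up to the ADCH charge on every atom.
4. Restrict Lennard-Jones well-depth scaling to cation–anion interactions. Open the pair_coeff lines and confirm that cation–cation and anion–anion depths are unchanged. Scaling those as well leaves the density too low and can inflate diffusion by a factor of ten to twenty.
5. Run short simulations with and without Drudes, and overlay their anion–anion g(r) curves. Growth at short distances is the warning sign.
6. Compare the polarizable density and both diffusivities with your collaborator's numbers.

If you see clusters and slow ions, rerun with only the anion charges altered to isolate their effect. If you see low density and fast ions, return to step 4.

Experience here extends only to a couple of phosphonium salts at room temperature. For another anion with buried atoms, try both schemes with these same checks.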